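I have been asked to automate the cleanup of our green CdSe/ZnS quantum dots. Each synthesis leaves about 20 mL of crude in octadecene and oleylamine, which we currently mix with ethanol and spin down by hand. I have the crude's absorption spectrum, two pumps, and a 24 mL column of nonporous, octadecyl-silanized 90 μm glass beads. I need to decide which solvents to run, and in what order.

I should load with methanol and save ethanol for a brief last wash. My instinct was to reuse our tube recipe, but ethanol makes agglomerates that do not stick to beads on their own, and it leaves less oil on the bed. Methanol keeps the oil as a second liquid phase, which wets the hydrophobic glass and holds the dots there.

First I will shake crude, beads and methanol under UV light. I want glowing beads, without loose flocs or floating droplets. I also need VE, the volume that elutes 99.5% of a dye pulse's integrated signal.

Then I will condition with methanol and feed 2 mL of crude alongside methanol at up to 10 mL/min, keeping the band within three quarters of the bed. After 2 VE of methanol comes 0.5 VE of ethanol, the stronger extractant, which I will cut short if the outlet glows. Hexane will release the dots.

I should budget for losing about a fifth. That estimate rests on one formulation, so I will check ours by absorbance.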